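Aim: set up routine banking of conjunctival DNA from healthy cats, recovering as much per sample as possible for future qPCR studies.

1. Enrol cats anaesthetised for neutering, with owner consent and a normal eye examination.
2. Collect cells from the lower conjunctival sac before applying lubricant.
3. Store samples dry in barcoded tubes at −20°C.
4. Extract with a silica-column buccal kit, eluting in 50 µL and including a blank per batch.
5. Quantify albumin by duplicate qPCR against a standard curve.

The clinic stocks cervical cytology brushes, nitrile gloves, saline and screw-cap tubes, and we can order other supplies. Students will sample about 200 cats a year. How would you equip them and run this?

Yield will depend mostly on how many cells the collection device picks up and then releases, since nothing downstream can replace them. Healthy conjunctiva provides little discharge, so the device deserves a deliberate choice.

The stocked cervical brushes are attractive because bristles detach epithelium well. However, they are bulky for a cat's conjunctival sac, and their open bristles retain little of the tear fluid carrying loosened cells. Students keeping a stiff, wire-cored head away from the cornea may make only light contact, while firmer use risks abrasion in an animal that cannot flinch. A small nylon flocked swab fits the fornix, takes up both fluid and cells, and releases them readily into lysis buffer. Cotton tends to trap material, and saline washing dilutes it. Flocked swabs therefore seem the better routine tool, although a well-handled brush could match or exceed their yield.

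The other steps raise less concern. Sampling before lubricant avoids a barrier to collection and a possible inhibitor, and general anaesthesia makes topical anaesthetic unnecessary. Dry storage at −20°C is adequate for short qPCR targets, provided that tubes reach the freezer promptly. A silica column is unlikely to be overloaded, and 50 µL reasonably balances recovery against concentration. A feline albumin assay measures amplifiable host DNA, while batch blanks reveal extraction contamination.

The recommended plan keeps the five steps, with one change and one precaution. Order sterile, fine-tipped nylon flocked swabs with breakpoints. Students should wear fresh gloves, evert the lower lid, rotate the swab along the fornix for about ten seconds, snap it into the tube in which it will later be lysed, and then lubricate the eye. As the precaution, have a veterinarian compare swab and brush in opposite eyes of roughly the first dozen cats, using albumin copies, before ordering in bulk. Confidence is high in the swab's practicality, but only moderate in its yield advantage.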